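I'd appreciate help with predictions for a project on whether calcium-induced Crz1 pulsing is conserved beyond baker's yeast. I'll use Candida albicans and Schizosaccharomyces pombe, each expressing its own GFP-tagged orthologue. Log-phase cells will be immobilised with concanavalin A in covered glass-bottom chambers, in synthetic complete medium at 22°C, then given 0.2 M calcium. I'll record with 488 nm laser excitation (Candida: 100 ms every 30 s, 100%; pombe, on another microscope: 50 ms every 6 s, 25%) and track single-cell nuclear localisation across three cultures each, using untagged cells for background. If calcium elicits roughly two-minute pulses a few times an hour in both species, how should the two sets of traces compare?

What I'm measuring is GFP concentrating in the nucleus, whatever triggers it. Blue light can drive Crz1 there, so could the laser supply the pulses? The cells are illuminated only about 0.3% and 0.8% of the time. Percentages on different microscopes don't give me absolute doses, but such brief exposures seem unlikely to rival 0.2 M calcium. Without a calcium response, I'd expect mostly flat traces, or light-driven entry that builds with exposure. Tagged cells imaged without added calcium would check this, whereas untagged cells only measure autofluorescence.

Could slower sampling hide pulses? A two-minute event spans about four Candida frames and twenty pombe frames. Pulses would need to last around 30 seconds or less for many to fall between frames, so both schedules are adequate.

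I expect both species to show a few distinct, roughly two-minute nuclear excursions per hour, with similar counts. Candida's will look more angular, with slightly clipped peaks and less precise durations, while pombe's will be more finely resolved. I'd downsample pombe to every fifth frame for comparison and avoid comparing raw amplitudes across microscopes.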